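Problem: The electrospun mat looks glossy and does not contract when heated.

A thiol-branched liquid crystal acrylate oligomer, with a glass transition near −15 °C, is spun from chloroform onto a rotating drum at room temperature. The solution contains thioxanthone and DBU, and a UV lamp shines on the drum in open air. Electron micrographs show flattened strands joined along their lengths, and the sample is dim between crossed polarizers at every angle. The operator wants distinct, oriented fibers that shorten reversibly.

Suspect slow curing first. Cooling the drum seems a natural way to limit flow, but only crosslinking fixes such soft fibers. Warmth probably helps by speeding propagation, mobilizing reactive ends and weakening oxygen inhibition, so that gelation outruns fusion and relaxation.

1. Measure the uncured oligomer's clearing point, and stay below it.
2. Make the key change: bring the drum surface to about 50 °C with an infrared lamp, keeping the chamber near 26 °C.
3. Use 365 nm light at 0.4 W/cm² and a surface speed near 8 m/s. These settings suit a network that turns isotropic around 95 °C.
4. Start with 8–16% thioxanthone and 12–20% DBU relative to oligomer mass.
5. Obtain spinnability by branching short diacrylates with a tetrathiol, since long linear chains dilute the reactive ends. Keep R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) below 0.5. Begin near 0.3 g/mL in chloroform, increasing branching and concentration for shorter precursors.
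6. Vary precursor length to scan the theoretical crosslink density, (4 − 3R)/(2Mn + RM), where Mn and M are the precursor and tetrathiol molar masses in g/mol. Multiply by 1,000 for mmol/g, and explore around 1 mmol/g. Much looser networks lose alignment, while much denser ones barely move.
7. Spin matched heated and unheated mats, and wash both in dichloromethane. Check shape by electron microscopy and alignment by polarized microscopy, because either can fail alone.
8. Confirm by load-free thermal cycling and X-ray scattering. A Hermans orientation factor of roughly 0.5 or above indicates good alignment.

The evidence for warming is qualitative and limited to one chemistry, so let step 7 decide. The best temperature is unknown, chilling is untested, and the lamp may also speed drying. The benefit may be absent if fibers vitrify on landing, have low clearing points or already cure quickly under nitrogen.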